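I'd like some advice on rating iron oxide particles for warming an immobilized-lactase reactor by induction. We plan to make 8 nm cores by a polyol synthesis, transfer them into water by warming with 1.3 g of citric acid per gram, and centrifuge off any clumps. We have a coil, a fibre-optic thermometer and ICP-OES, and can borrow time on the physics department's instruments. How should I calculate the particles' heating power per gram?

Find out how much of your iron is magnetic before dividing by it. With co-precipitated particles of roughly 10 nm, heavy warm citric acid treatment and centrifugation often leave about half the iron nonmagnetic, so ICP-based figures understate the particles. That effect isn't established for other syntheses such as yours, so check your finished fluid.

Ask the physicists to measure a known volume, frozen at 250 K, in a magnetometer up to 5.5 T. Once water's diamagnetic moment is subtracted, continue the straight high-field part of the curve to zero field and call the intercept m₀. Your magnetic oxide concentration is c = m₀/(σ × aliquot volume). Use 50 A·m²/kg as a working core magnetization σ, and give it with your result, which is proportional to it.

Now compare 0.7c, the magnetic iron, with ICP iron from that same fluid. If they agree, the ICP-based mass is adequate. If magnetic iron comes up short even with the lowest σ plausible for your cores, rate the particles as heating power/(c × heated volume).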